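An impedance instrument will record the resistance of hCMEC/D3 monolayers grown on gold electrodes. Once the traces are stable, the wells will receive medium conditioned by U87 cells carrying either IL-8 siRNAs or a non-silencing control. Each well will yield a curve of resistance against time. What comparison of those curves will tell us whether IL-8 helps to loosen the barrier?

Record both media undiluted and at 1:20 on the same array, with serum-free wells as the baseline, and report both comparisons.

The reasoning starts from the cells. Write their resistance drop as F(s), where s is the total stimulus. Silencing removes an amount x, so the measured gap is F(s) − F(s − x). If F levels off at high stimulus, as it may with neat U87 medium, this gap can be tiny despite good depletion. Diluting both media by d gives F(s/d) − F((s − x)/d), which grows when the inputs reach the steep part of the curve. At d = 20, IL-8 knockdown reduces the permeability induced in these cells, and electrodes monitor that same barrier.

For x to represent IL-8, match producer numbers and verify depletion by ELISA with several independent siRNAs. If the traces overlap at both strengths, try a dilution giving a partial control drop, then a neutralising antibody. If they separate only when diluted, replenish IL-8 to the diluted control's level, and credit it with the difference at that dose if the control drop returns.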